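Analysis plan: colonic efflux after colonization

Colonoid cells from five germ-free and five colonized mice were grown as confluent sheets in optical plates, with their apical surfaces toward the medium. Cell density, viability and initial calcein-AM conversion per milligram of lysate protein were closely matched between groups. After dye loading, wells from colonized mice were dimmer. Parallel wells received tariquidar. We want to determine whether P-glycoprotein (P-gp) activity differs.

We will use the standard interpretation that lower calcein accumulation, reversed by an inhibitor, indicates greater efflux.

That interpretation can fail when colonization induces carboxylesterases as well as P-gp, since faster dye activation may outweigh stronger export. In closed, apical-in colonoids, which also hold exported substrate, brightness would not reveal which group pumps more. Here, conversion rates match in the cultures being assayed, and the pumps discharge into the medium. No replacement assay is needed.

We will subtract dye-only background, normalize fluorescence to cell number and average replicate wells within each mouse. For every animal, we will divide the tariquidar signal by the vehicle signal. We will then compare log ratios between groups and report the fold difference with its confidence interval, using five animals per group as the sample size.

If tariquidar closes the brightness gap, giving larger ratios in the colonized group, we will conclude that those cultures have greater P-gp activity. Any gap remaining under full inhibition will not be attributed to P-gp.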